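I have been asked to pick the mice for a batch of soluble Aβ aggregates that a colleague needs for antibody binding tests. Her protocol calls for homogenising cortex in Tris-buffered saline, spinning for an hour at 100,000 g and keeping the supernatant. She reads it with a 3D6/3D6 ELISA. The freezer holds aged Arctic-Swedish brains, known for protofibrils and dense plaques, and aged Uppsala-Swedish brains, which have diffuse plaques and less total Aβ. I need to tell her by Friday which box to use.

The usual approach is to take the line known for protofibrils, and its flaw is that a reputation says little about what survives a particular spin. After only 16,000 g, a supernatant still holds large aggregates, probably including pieces of diffuse plaque shaken loose by homogenisation. A line with rapidly aggregating Aβ and loose deposits can then give the strongest signal despite having little total peptide and few small oligomers.

Could that happen here? Her protocol keeps the supernatant from an hour at 100,000 g. Those large pieces will be in the pellet, so the diffuse plaques offer no extra yield. She will be measuring aggregates that stay soluble through ultracentrifugation, and rapid deposition is likely to deplete that pool. The usual choice holds, and I will use the Arctic-Swedish brains.

This is how I will prepare the batch.

1. I will fix the tissue-to-buffer ratio and homogenisation settings, and keep her spin and antibody pair exactly as written.
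2. I will process a small pilot from the Arctic-Swedish box, lift off the supernatant without disturbing the pellet and record its volume.
3. I will run a dilution series in her ELISA and find the dilution factor that gives the signal she needs.
4. I will multiply that factor by the supernatant volume to get the working volume per pilot, then scale up the tissue to cover her plates.
5. I will prepare the full batch in the same way, aliquot it and compare a thawed aliquot with the fresh reading. If she plans to keep it for months, I will test storage separately.

Direct comparisons of these lines are scarce, but the pilot will show whether our tissue yields enough. I see no reason to spend Uppsala-Swedish brains on this job or to add a comparison of spin speeds. I can tell her today to use the Arctic-Swedish box.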